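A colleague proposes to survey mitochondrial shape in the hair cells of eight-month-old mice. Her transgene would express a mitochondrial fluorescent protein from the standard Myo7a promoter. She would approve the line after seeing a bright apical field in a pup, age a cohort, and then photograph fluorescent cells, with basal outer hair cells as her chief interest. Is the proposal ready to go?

One bright field cannot approve this line. In Myo7a::Actin-GFP pups aged six days, this promoter labels inner hair cells yet leaves basal outer hair cells essentially dark. Its adult pattern is not established, and a similar gap would remove her main subject. She should image a few eight-month cochleae at constant settings, with MYO6 staining to identify hair cells, and count the fluorescent fraction of each cell type in each turn. If only the outer cells fall short, she should test another driver likewise. Approve the full cohort once basal outer hair cells pass.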